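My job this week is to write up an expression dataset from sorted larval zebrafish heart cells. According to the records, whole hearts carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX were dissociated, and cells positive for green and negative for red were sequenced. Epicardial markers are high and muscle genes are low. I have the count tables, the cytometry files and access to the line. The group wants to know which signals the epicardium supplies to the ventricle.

Those clean markers cannot tell me which region was sampled. Some ventricular epicardium carries dim mCherry, so this sort probably favored the outflow tract. Since that pattern is documented only at 96 hours, I'll locate double-positive cells in single confocal planes of intact, age-matched hearts and compare their frequency with the saved events. If they are ventricular epicardium, I'll request a sort that retains them. Meanwhile, I'll describe our data as probably outflow-enriched, and I won't treat a missing ligand as absent from the ventricular epicardium.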